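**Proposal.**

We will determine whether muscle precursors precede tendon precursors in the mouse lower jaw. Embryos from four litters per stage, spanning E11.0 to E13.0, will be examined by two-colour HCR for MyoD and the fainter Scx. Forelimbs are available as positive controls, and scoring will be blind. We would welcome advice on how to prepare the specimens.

**Review.** The argument will rest on stages at which nothing is seen inside a solid piece of tissue. An applied reagent can give that result simply by not arriving. Purifiers of bacterial envelope complexes meet a similar difficulty: lysozyme clears wall-bound contaminants better after the cells are broken, probably because it can then reach the wall.

Your probes have dense facial mesenchyme to cross, and Scx has the least signal to spare. Whole mounts make it seem to trail MyoD by about a day, a lag that disappears on sections. Restricted entry is the likely, though unproven, reason.

Please specify fresh-frozen sections for both onset calls. Forelimb signal cannot validate a negative whole-mount jaw, even with more probe. Embed heads unfixed, cut serially at 12–20 µm, fix for 15 minutes on the slide, and give Scx the channel with least autofluorescence. Budget for younger litters in case E11.0 is positive, and state that simultaneous first detection will leave the order unresolved.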